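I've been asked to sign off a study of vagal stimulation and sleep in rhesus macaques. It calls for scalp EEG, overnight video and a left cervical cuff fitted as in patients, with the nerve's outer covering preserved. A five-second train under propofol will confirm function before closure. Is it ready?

I notice that we'd enclose a bundle without establishing what's in it. Current has no regard for our intended target, so any passenger nerve can contribute its own effects.

In rhesus, that passenger could be the sympathetic trunk, which may hug the vagus or fuse with it. Catching both can make the heart accelerate, though that evidence is slim. We might then describe disturbed sleep as vagal when its source is mixed.

I'll ask for two changes. First, the surgeon must trace the trunk along about 3 cm under magnification and separate it, opening any shared epineurium while protecting the fascicles. Second, test trains must last 30 seconds, with the animal breathing unassisted, because respiratory slowing only begins after about 15. I want a repeatable fall of over 20% in breathing rate and little cardiac change. Any tachycardia means checking for sympathetic capture, reseating and retesting before we close.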